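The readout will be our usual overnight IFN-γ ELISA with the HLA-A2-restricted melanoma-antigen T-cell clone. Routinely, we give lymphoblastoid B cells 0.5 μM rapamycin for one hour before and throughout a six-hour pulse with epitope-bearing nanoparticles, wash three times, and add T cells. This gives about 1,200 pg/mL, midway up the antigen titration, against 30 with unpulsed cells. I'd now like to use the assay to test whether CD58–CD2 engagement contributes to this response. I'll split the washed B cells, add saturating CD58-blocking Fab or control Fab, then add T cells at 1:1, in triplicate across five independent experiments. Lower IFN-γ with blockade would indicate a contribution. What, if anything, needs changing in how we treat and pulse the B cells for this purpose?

The ELISA registers IFN-γ accumulated overnight, so the issue is whether the B-cell treatment could mimic or conceal an effect of CD58 blockade.

Rapamycin carryover is the first candidate. Three washes need not remove drug held inside cells, and some could reach the T cells. However, both arms come from the same washed batch, so carryover cannot by itself create a difference between them. Nor does it suppress the response beyond use, since this exact procedure gives about 1,200 pg/mL against a background of 30. Rapamycin might influence how heavily the clone relies on CD2, but the question concerns the response under these routine conditions, and removing the drug would change the response being investigated.

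A real contribution could be hidden if antigen were so abundant that the clone no longer needed help with adhesion or costimulation. The response sits midway up the titration, though, where a change in sensitivity should show, and the fortyfold window leaves ample room for a fall. Using saturating Fab addresses the other obvious source of a false negative, incomplete blockade.

Could IFN-γ fall for an unrelated reason? The Fab arrives after pulsing and washing, so it cannot alter nanoparticle uptake during the pulse. It lacks an Fc region and is monovalent, which removes Fc-mediated effects and CD58 crosslinking, while the control Fab accounts for adding the reagent. It can also bind CD58 on the T cells, but that still falls within the stated question about CD58–CD2 engagement. Five independent experiments with paired arms allow the effect to be separated from day-to-day variation.

Nothing in the treatment or pulsing of the B cells needs changing, and the experiment should proceed as planned.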